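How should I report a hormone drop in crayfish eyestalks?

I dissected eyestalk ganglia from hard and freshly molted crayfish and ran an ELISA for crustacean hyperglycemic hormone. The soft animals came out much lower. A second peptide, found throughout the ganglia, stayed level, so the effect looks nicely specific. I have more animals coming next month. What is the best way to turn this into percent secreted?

Check next month's dissections for an intact sinus gland before extracting, and compare only those that pass, reporting exclusions by stage. That tiny structure holds most of your hormone. If it tears away more often in soft animals, you get apparent secretion while your widespread peptide stays level. A recovery control has to sit where the target sits. Comparable losses from crab pericardial organs can imitate about 95% depletion. For your existing extracts, give amounts, acknowledge possible tissue loss, and leave out the percentage. To demonstrate secretion itself, assay closely staged hemolymph.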